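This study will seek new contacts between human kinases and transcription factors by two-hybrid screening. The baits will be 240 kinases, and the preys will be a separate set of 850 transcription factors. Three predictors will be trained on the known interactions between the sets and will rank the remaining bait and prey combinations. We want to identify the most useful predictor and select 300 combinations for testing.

Each predictor will be evaluated on a single ranking. Separate rankings are needed when candidates include proteins paired with themselves and these crowd the top lists, because a model can then look accurate while proposing hardly any partners. Here, no protein belongs to both sets. All 240 × 850 = 204,000 combinations join two different proteins, so the ordinary analysis answers the study's question.

The analysis will proceed in six steps.

1. We will calculate the background rate as the number of known interactions between the sets divided by 204,000. Enrichment in each fold will be judged against the corresponding rate of held-out positives among that fold's candidates.

2. We will divide the known interactions into five folds, shared by all predictors. Each fold will be held out in turn, and the training pairs will be removed from the candidates.

3. We will compute precision as the number of held-out positives in the top 300 divided by 300. This will be the main criterion because it matches our assay capacity. We will also report the area under the precision-recall curve and the spread across folds.

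4. We will examine whether the predictions concentrate on a few highly connected proteins or families. A baseline will score each combination as the kinase's number of training interactions multiplied by the transcription factor's number, to show what each predictor adds beyond connectivity.

5. We will refit the leading predictor to all known interactions and assay its 300 best new combinations. Known positive and random reference pairs will be tested under the same conditions.

6. We will report the confirmation rate as positives/(positives + negatives), with counts and a 95% confidence interval. Autoactivators and failed tests will be tabulated separately.

The predictor with the highest mean held-out precision will be selected, and its ranking will determine the assay list directly.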